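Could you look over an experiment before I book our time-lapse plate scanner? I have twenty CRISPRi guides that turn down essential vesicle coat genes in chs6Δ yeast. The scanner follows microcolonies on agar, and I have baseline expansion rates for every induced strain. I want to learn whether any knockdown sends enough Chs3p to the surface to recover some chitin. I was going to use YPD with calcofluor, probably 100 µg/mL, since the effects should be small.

Switch to synthetic complete agar with about 50 µg/mL calcofluor, adding 70 mM potassium phosphate, pH 7.0, first so the dye stays dissolved. On YPD, 100 µg/mL can inhibit trafficking mutants whose chitin is unchanged, while 50 µg/mL can miss modest recovery. Compare expansion with and without dye against a nontargeting guide. Evidence for this is sparse, so check on your scanner that the dose slows chs6Δ apl6Δ, a weak suppressor, relative to chs6Δ but spares chs6Δ apl1Δ, which gains no chitin. Confirm hits by measuring chitin directly.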